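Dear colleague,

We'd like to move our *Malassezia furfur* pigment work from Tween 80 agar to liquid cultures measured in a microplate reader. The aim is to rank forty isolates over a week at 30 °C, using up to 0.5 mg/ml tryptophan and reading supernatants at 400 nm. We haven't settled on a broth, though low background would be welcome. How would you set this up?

Dear colleague,

Choosing a liquid for its optical clarity also means choosing what the cells eat. Ingredients dropped to clean up a reading may be ones that the response depends on. Retinal pigment cells in clear buffer show this: red light raises their nitric oxide signal if pyruvate is present, and does nothing detectable if fuel is omitted.

Your equivalent would be the old recipe with the agar left out. I suspect that some good producers would read low in it and drop down your ranking, although only a side-by-side pilot would settle that for broth.

On plates, Tween 80 medium does underestimate some strains at your doses. Pigmentation is favoured by a separate carbon source and inorganic sulfur, and the latter's absence may be responsible. Use peptone-free mDixon, containing 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol per litre. Tolerate its colour and subtract uninoculated blanks. Include tryptophan-free cultures, and divide each corrected supernatant OD400 by the culture's OD600. Before calling any isolate weak, retest it in a glucose, salts and lipid medium containing sulfate.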